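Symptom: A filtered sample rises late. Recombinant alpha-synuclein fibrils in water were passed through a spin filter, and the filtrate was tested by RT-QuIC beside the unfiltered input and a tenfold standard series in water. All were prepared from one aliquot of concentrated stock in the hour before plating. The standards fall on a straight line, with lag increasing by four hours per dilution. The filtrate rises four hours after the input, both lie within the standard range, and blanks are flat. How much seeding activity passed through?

Most people would first read both lags off the standard curve, and here that is correct.

Such a curve can mislead when fibrils have been frozen and thawed after dilution in water. That can shorten lags, particularly in weak standards and with repeated cycles, although fibrils in cerebrospinal fluid show no obvious change. It can also mislead when diluents differ, since cerebrospinal fluid may itself hasten or delay seeding. These tubes, however, were all made in water from the same aliquot within an hour of plating. No dilution was frozen, and any history of the concentrate is shared by every well.

Go ahead with lag = a − b × log10(concentration), where b is four hours. The ratio of filtrate to input is 10^(−Δt/b), with Δt being the filtrate's extra lag. This gives 10^(−4/4), or 0.1.

Report that about a tenth of the seeding activity per unit volume remains after filtration, and give the uncertainty from the replicate wells. The calibration needs no correction or additional handling controls.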